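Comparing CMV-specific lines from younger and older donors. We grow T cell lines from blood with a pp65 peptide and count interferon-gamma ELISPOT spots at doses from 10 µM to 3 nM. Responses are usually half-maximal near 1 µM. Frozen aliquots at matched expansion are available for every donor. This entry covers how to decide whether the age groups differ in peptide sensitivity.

1. Extend the dilutions to 10 pM. EC50 follows the majority of responding cells, so a high-avidity minority shows mainly as a low-dose tail.
2. Compare groups on a prespecified endpoint: the lowest dose giving at least twice the no-peptide count, before subtraction. A single fitted sigmoid would smooth the tail away.
3. Confirm that backgrounds are similar and that tails survive scaling each curve to its maximum, because doubling the response alone roughly halves the endpoint.
4. Repeat some titrations, since evidence for this readout is limited.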